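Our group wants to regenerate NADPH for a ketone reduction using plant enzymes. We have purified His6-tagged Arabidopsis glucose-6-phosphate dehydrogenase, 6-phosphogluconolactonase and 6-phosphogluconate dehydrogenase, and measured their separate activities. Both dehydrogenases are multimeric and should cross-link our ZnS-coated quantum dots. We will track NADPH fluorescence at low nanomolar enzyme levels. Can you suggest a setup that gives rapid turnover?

Give the dots one enzyme every 10 minutes, following the pathway: glucose-6-phosphate dehydrogenase, lactonase, then 6-phosphogluconate dehydrogenase. Mix gently each time. Quick, firm binding probably leaves successive catalysts adjacent. Combining the proteins beforehand typically costs flux, and reversing the sequence costs more.

For another likely improvement, divide the dots into thirds and alternate dots with enzymes, dots first, at the same intervals. Success differs between groups, so verify both against premixed and dot-free samples. Use three replicates, equal enzyme concentrations and no shaking, then keep the quickest preparation.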